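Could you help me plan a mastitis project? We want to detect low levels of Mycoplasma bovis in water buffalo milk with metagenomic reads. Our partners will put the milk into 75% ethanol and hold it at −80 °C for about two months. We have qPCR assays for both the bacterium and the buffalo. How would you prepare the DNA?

Reads from mastitic milk come mostly from the animal, so total extraction can miss a rare bacterium. Digesting host DNA after selective lysis is still an option in ethanol-stored cow's milk, where scarce Brucella abortus stays detectable. Your wall-less organism may be less tolerant, so I would test it first.

Spike negative buffalo milk comfortably above the qPCR limit before preserving it, then give it the same two months of storage. Prepare HostZERO triplicates with and without the depletion stage, plus unspiked milk and blanks. Start each from 1 mL of milk equivalent, pelleted at 16,000 × g and resuspended in 200 µL of PBS. Use 3 minutes at 50 Hz in a precooled bead mill.

Run both assays. If Mycoplasma copies per buffalo copy rise and the target stays well clear of controls, sequence realistic loads. Include the blanks, as kit DNA has in practice imitated Pseudomonadaceae gains.

Should both arms lack target, check storage, extraction and qPCR. Adopt depletion if detection improves, and otherwise choose total DNA or another preservative.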